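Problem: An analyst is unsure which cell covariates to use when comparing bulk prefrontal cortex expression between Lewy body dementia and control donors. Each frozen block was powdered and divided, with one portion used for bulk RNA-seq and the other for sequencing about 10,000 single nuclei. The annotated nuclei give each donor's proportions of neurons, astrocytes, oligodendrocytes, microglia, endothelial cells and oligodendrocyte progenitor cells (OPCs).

Use the measured proportions as usual, OPCs included, leaving out one type as the reference because they sum to one. Fit them alongside diagnosis, batch, RNA integrity, age and sex.

OPCs become doubtful when their abundance is inferred from bulk cortex using BRETIGEA's markers, which correlate poorly and give different estimates from one random subset to the next. That situation calls for marker checks and usually for dropping OPCs. Here, progenitor nuclei were identified and counted from the same powder, so that reason for exclusion does not apply.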